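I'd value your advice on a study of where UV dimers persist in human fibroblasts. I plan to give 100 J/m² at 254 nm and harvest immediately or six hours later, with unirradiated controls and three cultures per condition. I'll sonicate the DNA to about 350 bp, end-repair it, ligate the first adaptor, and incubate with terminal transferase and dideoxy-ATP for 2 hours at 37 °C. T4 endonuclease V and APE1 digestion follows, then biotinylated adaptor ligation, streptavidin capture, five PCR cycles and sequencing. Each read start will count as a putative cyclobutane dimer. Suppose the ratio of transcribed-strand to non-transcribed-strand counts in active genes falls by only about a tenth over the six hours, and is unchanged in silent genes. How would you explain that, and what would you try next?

The obvious reading is that transcription-coupled repair is operating but has cleared little DNA. The shift has the right direction and is confined to active genes. A small effect makes sense because 100 J/m² is a heavy dose, leaving very roughly one dimer every 5 to 10 kb of each strand. Most genes then carry several blocks, polymerases meet the promoter-proximal ones first, and transcription initiation is strongly suppressed. Much of a long gene will receive little preferential repair within six hours.

What could undo this is background. Unblocked ends or non-specific nicks can also take the second adaptor, adding reads to both strands and flattening a real change. However, to make a true halving look like a fall of a tenth, about four fifths of the reads would have to be false. At this dose, roughly one fragment in ten carries a dimer, so that would need spurious ligatable ends on something like a third or more of all fragments. That would be a gross failure of a two-hour blocking reaction or of the enzymes, whereas leakage of around a percent would only trim the effect. Your design would also expose such a failure, because unirradiated samples would yield nearly as much library as irradiated ones, and read starts would show little enrichment next to dipyrimidines.

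I would next plot the strand ratio against distance from the transcription start site, expecting a larger fall in the first several kilobases and little change deep within long genes. Then I would repeat at 10 to 20 J/m² with more input DNA, adding a 24-hour harvest in confluent cultures. The asymmetry should be stronger and extend further into genes, and CSB-deficient cells should lose it.

The biological explanation holds: you are most likely seeing real transcription-coupled repair, limited by the heavy dose and short recovery.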